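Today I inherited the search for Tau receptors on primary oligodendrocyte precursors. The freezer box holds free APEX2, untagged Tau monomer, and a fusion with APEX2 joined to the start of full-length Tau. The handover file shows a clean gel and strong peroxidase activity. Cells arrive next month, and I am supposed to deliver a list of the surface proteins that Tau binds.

Nothing in this file tells me that the fusion binds cells. I am tempted to assume so because the heparan sulfate-binding repeats are untouched, but 27 kDa of enzyme at Tau's N-terminus can wipe out surface binding anyway. It probably shields a membrane-binding region there, although that has not been demonstrated directly. I could spend every precursor cell and get an empty list that says nothing about receptors.

My first job is therefore to purify a C-terminal version. I will put both versions and free APEX2 on a neuroblastoma line at matching concentrations below, at and above 200 nM. After half an hour at 4 °C in serum-free medium, I will wash cold and blot what remains next to the inputs.

I want fusion signal minus free enzyme signal to grow with dose, and I expect the C-terminal version to deliver that. Should both stay flat, the untagged Tau will tell me whether these cells have binding sites. Only a fusion that passes gets used for biotin-phenol labeling on the precursors.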